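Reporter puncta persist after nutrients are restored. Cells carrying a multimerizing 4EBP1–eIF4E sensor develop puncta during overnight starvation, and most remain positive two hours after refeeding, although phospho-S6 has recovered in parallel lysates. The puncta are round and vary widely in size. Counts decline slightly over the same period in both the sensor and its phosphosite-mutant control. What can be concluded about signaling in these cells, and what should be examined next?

mTORC1 signaling has probably recovered, and the puncta are most likely assemblies that dissolve too slowly to report it. Multivalent condensates can harden overnight, and roundness doesn't establish that they are still liquid.

The similar decline in the phosphosite mutant could reflect fusion, bleaching or turnover. If it is T37A/T46A/S65A/T70A, it could also reflect slow recovery, since that sensor can still respond to mTORC1, probably through other sites. This may not hold in every setup, so compare fed mutant cells after about 12 hours of Torin1 or vehicle. If Torin1 adds puncta, change all 4EBP1 serines and threonines to alanine and retest that control.

Phospho-S6 is an indirect population readout and can recover while 4EBP1 phosphorylation remains incomplete. Start by blotting phospho-4EBP1 Thr37/46 and Ser65, on both sensor and endogenous protein, plus phospho-S6K Thr389, at 0, 30 and 120 minutes after refeeding. Include refeeding with 250 nM Torin1. Recovery of endogenous 4EBP1 alone suggests an inaccessible or overexpressed sensor, recovery of both suggests puncta that persist despite phosphorylation, and recovery of neither suggests incomplete reactivation. Phospho-S6 staining will show whether the puncta-positive cells themselves have recovered.

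Next, compare a few hours of starvation with overnight, following the same cells through refeeding and photobleaching some puncta. If young puncta recover fluorescence and dissolve while old ones do neither, aging is the explanation. Measure the fraction of cellular fluorescence in puncta, since fusion lowers counts without any dissolution. If old puncta colocalize with LAMP1, consider autophagic capture, especially with an acid-resistant red tag.

For future runs, use low expressers and the shortest effective starvation. If overnight starvation is essential, rely on endogenous phospho-4EBP1 for recovery.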